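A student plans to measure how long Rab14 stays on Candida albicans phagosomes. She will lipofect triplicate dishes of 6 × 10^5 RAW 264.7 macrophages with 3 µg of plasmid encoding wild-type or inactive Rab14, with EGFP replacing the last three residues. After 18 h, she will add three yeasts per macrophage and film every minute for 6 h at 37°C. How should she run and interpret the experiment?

Rab proteins attach to membranes through geranylgeranyl groups added to C-terminal cysteines. In Rab14, these lie in the last three residues, Cys-Gly-Cys. A tag or overexpression often shifts localisation only modestly, but replacing these residues with EGFP removes the membrane anchor altogether.

Both fusions will therefore be diffuse in the cytosol, with no specific recruitment to phagosomes. The macrophages should still engulf yeast using their own Rab14, but she will have no residence time to measure, and the similarity between constructs will say nothing about Rab14 activity.

She should rebuild both with EGFP at the N terminus and the C terminus intact, then confirm that the wild type labels endosomes and the perinuclear Golgi region. Using dimly expressing cells, she can film as planned and time each phagosome from the appearance to the loss of a ring above cytosolic background. The inactive mutant should show little recruitment. Rings still present when filming ends should be treated as censored, and the comparison repeated across independent transfections.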